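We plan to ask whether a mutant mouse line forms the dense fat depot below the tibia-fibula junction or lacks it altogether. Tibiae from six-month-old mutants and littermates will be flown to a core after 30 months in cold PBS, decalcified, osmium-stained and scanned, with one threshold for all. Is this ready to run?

Best answer: You might fear that the animals are too young, but this depot is normally well established long before six months. A subtler question arises with any old, shipped specimen: could its contents have escaped, making loss look like absence? Tibiae with this history can indeed rupture, for reasons still unproven. Marrow leaves through the proximal shaft, so proximal and total fat read low, and comparisons of those need bones with verified intact cortices.

To mislead you, though, the loss would have to empty the region you are asking about. Yours is distal, where proximal rupture makes no detectable difference, let alone removes a whole depot. Run it as planned, applying your threshold below the junction and reporting distal fat for both genotypes.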